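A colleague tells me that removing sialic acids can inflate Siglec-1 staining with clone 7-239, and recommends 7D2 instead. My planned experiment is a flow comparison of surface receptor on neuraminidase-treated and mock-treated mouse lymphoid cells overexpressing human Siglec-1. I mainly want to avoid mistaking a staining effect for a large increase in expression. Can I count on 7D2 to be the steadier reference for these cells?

Yes. On these very cells, surface sialic acids hinder 7-239, and neuraminidase raises its staining while 7D2 goes up only slightly. That makes 7D2 the steadier reference and protects you from the large false increase you are worried about.

Its precision has a limit, as the slight 7D2 increase may come from a few more receptors or from the antibody reaching them more readily. If a small change ever becomes central to your argument, measure it another way, such as by immunoblotting biotinylated surface proteins.

For the present comparison, handle the enzyme and mock samples side by side, and make sure that MAL-II lectin binding drops in the digested cells. Stain for 30 minutes at 4 °C. If you also run 7-239, put it in a different tube so that neither antibody can disturb the other, and do not count its additional rise as expression. Go ahead with 7D2, and present its treated-to-mock ratio as the approximate change in surface Siglec-1.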